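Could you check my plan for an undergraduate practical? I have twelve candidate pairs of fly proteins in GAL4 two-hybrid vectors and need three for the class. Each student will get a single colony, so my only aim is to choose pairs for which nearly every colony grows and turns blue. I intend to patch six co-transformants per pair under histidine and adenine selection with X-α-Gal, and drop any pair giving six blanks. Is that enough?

A hasty write-up would label the dropped pairs "non-interacting", which six blanks cannot establish. Proteins that bind can switch on these reporters in only 5–20% of colonies. When a conclusion depends on an interaction being absent, that calls for about 100 individually tested colonies and matching controls.

Your decision, however, depends only on whether nearly every colony responds. A pair that works one time in ten is useless for your class even if it binds. A pair that works nine times in ten would give six blanks with probability 0.1^6, or one in a million. Your rule is therefore very unlikely to discard anything you want.

1. Co-transform each pair into the strain the students will use, and select on medium lacking tryptophan and leucine. Prepare each bait and each prey with the opposite empty vector as well.

2. Pick six well-separated colonies from each transformation. Patch them individually on a master plate and on reporter medium that also lacks histidine and adenine and contains X-α-Gal. Keep the inoculum light, since a thick smear can be mistaken for growth.

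3. Incubate at 30 °C for the interval between your class sessions, so that you judge the plates when the students would.

4. Count a patch as positive only if it grows and turns blue. Reject pairs whose empty-vector controls respond, because they would make a misleading demonstration.

5. Drop pairs with blank or patchy results, recording them as "unsuitable for the practical".

6. From those with six positives, choose the three that are easiest to read, and include them in your normal rehearsal of the class.

Searching the rejected pairs for rare responders would not change which ones you hand out. Go ahead with six colonies per pair.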